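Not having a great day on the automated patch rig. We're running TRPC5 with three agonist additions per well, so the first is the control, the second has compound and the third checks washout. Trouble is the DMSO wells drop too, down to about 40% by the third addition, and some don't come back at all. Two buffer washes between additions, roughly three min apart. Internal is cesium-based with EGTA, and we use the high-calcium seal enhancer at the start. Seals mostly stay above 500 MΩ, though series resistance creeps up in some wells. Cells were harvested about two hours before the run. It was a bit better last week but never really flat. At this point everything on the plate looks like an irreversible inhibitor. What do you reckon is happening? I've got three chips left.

My best bet is TRPC5 desensitization and rundown with repeated stimulation, made worse by calcium loading and rising series resistance. With three chips left, I'd switch to one agonist application per well.

1. Desensitization is likeliest if responses shrink while access stays stable. Use a submaximal agonist concentration and keep exposure short. If you activate through a receptor, try a direct agonist such as englerin A, starting around 10 to 30 nM. It can wash out slowly, so check that current returns to baseline.
2. Calcium imbalance or washout of cell contents could add to it. Exchange the seal enhancer thoroughly before recording. Try 10 mM EGTA with about 4 mM calcium at pH 7.2, giving roughly 100 nM free, plus 2 to 4 mM MgATP and 0.3 mM GTP for receptor activation. ATP can itself inhibit TRPC5, so compare with and without it. If your internal contains fluoride, that calcium recipe won't hold because calcium fluoride precipitates.
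3. Loss of access probably explains some wells that never return. Plot response loss against series resistance, and exclude wells that exceed about 15 MΩ or change by more than 25%. Use freshly harvested cells too.

Check today's traces against series resistance first, since that costs nothing. Then use one chip for vehicle and a reference blocker such as Pico145. Compare your current protocol with wells that get their first agonist at the time of your usual third addition. A full late response implicates repeated stimulation, while a small one points to time in whole-cell.

On the remaining two chips, preincubate with compound or matched DMSO for about three minutes, add agonist once, and normalize to interleaved vehicle wells. If cell variability is too high and the agonist gives a steady plateau, add compound during that plateau and correct against time-matched DMSO. Test reversibility separately on the hits, because today's third addition can't establish it.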